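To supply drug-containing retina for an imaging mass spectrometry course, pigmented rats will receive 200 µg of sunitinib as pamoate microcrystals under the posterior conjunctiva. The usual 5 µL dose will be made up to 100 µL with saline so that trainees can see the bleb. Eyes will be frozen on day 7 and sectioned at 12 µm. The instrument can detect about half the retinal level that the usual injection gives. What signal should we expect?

The draft keeps the amount of solid but enlarges the region over which it will dissolve. A depot spread through perfused tissue is open to washout over a greater area, which can outweigh its improved contact with the target. Here the visible bleb probably hands more drug to conjunctival vessels and lymphatics, and some may seep from the puncture. Trainees could see a blank retina and conclude that the drug never gets there, or that their sections were faulty.

Expect a weak or undetectable retinal signal. At a fixed dose of these crystals, a large, dilute injection can leave several times less in the retina than a small, concentrated one. A third to a twentieth is a provisional estimate, and even a third is below your detection limit. Amend the protocol as follows.

1. Restore the 5 µL volume, and show the injection through a microscope camera.
2. Resuspend before each dose, and assay trial ejections to catch losses from settling or dead space.
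3. Record any reflux, and image one 5 µL eye before preparing the class set.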